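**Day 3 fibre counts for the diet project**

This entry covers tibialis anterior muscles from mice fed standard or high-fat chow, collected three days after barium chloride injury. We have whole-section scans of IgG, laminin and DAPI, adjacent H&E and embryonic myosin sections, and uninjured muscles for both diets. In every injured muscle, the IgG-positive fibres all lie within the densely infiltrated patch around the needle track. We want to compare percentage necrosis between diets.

IgG counts overstate death when fibres become permeable but survive, as appears to happen after injury in muscle with reduced autophagy. The sign is a zone of positive fibres with normal size and shape, peripheral nuclei and no infiltrate around them. Here, every positive fibre lies inside the infiltrated lesion on both diets, so use the conventional count.

1. Code the scans before scoring them. Knowing the diet can sway decisions about faintly stained fibres.
2. Set the IgG threshold from each diet's uninjured muscles, imaged with the same settings. Background staining may differ between groups and should not be counted as uptake.
3. Outline all fibres in the section using laminin, and correct merged or split outlines by eye. Injury is uneven, so selected fields can misrepresent the muscle.
4. Count fibres whose interiors exceed the threshold as necrotic. Measure inside the outline, because IgG also collects between fibres in inflamed tissue.
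5. Tally regenerating fibres separately, using central nuclei and embryonic myosin to recognise them. They represent repair, and their small size can make them easy to confuse with shrunken fibres.
6. Compare doubtful profiles with the adjacent H&E section, and list any that remain ambiguous. This lets a reader see whether they could affect the conclusion.
7. Calculate percentage necrosis for each mouse as 100 × necrotic fibres / all fibres in the section. Using the total allows for differences in fibre number between sections.
8. Record the infiltrated area and the number of necrotic fibres per square millimetre within it. These distinguish a wider lesion from a more densely affected one, although higher density can reflect either more death or slower clearance.
9. Decode the scans and compare diets using one value per mouse, since fibres from the same animal are not independent. Report the difference in necrosis with its confidence interval.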